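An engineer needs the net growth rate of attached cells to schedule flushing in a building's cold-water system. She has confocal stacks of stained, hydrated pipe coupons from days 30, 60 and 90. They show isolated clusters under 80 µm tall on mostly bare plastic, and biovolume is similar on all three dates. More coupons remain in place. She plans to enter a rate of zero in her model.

**1. What should she examine before accepting zero?**

She should inspect vertical XZ and YZ slices through the largest clusters from each date. Clusters can stain as shells even on mostly bare surfaces, so biovolume may hold steady while cells increase severalfold. A false zero could make her flush too rarely.

**2. How can she obtain a defensible rate?**

She should halve coupons on several further dates, imaging one half and harvesting the other by about three minutes of sonication in filtered, dechlorinated water, followed by scraping and rinsing. Flow cytometry gives density D = cell concentration × pooled volume ÷ harvested area. The average net specific rate is ln(D₂/D₁) ÷ elapsed time. If clusters are hollow and counts rise, she should use this rate, checking that intracellular ATP supports the trend.

**3. Could she simply multiply the old biovolumes by a correction factor?**

No. A constant cancels in the ratio, and the missed fraction changes with cluster size. Dark cores may also be real cavities, so even filled outlines need validation against counts.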